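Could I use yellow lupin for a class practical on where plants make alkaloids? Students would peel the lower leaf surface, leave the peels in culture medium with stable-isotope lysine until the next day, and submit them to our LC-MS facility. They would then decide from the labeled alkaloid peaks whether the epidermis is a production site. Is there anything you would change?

I'd have them feed the leaf first and peel it the next day. Otherwise they could reject the epidermis just because it failed to hold its product. In one bitter cultivar of narrow-leafed lupin, practically all the alkaloid disappears from lower peels within six hours in B5 feeding medium. What drives that isn't settled, and your species and medium may behave differently, but I would plan for the risk.

Put the petioles of detached leaves in 5 mM labeled lysine in water, with unlabeled lysine for controls. Collect leaves at several times up to 24 hours, peel, and freeze the two fractions straight away. Students can compare labeled alkaloid and percent labeling between them. They will need biosynthetic gene qPCR and mass spectrometry imaging to confirm a source, as an early lead could reflect quick transport.

Rehearse it once yourself. The approach works for lupanine in narrow-leafed lupin, but later products label faintly within a day. Pick an alkaloid that labels clearly, and build the practical around whole leaves.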